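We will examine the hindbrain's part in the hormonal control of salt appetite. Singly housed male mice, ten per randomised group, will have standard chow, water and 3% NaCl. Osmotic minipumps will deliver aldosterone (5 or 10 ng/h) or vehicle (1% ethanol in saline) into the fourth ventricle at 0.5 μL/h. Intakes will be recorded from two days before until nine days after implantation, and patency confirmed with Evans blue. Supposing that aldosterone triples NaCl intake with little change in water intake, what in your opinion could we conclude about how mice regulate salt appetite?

The natural reading is that aldosterone acts in the hindbrain to stimulate salt appetite. Mice on standard chow usually drink little 3% NaCl, so tripling that intake with little change in water points to a selective appetite rather than general thirst. Randomised vehicle controls account for surgery, ethanol and growing familiarity with the solution.

The localisation would fail if the hormone escaped and acted mainly on the forebrain or kidneys. However, fourth ventricular fluid flows out to the subarachnoid space, away from the forebrain ventricles. Some aldosterone will reach the blood, but 5 to 10 ng/h is small beside the systemic doses normally used to produce mineralocorticoid excess, roughly hundreds of nanograms per hour. Exposure will be much higher near the cannula, where aldosterone-sensitive HSD2 neurons lie in the nucleus of the solitary tract. Any renal action would also conserve sodium, so the mice would not be replacing losses.

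The straightforward interpretation holds: aldosterone delivered to the hindbrain is sufficient to increase salt appetite selectively in male mice, even without sodium depletion.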